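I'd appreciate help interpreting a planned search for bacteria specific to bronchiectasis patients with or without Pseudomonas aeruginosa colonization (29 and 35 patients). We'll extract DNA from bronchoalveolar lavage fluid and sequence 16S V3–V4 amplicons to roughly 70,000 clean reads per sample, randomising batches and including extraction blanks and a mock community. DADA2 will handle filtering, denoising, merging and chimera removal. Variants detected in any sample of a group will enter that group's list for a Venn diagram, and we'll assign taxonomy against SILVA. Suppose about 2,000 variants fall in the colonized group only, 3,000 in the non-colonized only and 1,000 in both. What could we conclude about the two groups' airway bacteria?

A variant enters your "specific" list if it appears in just one patient and nobody in the other group. Could chance alone fill those lists? Here it easily could. Lavage variant tables are sparse, with many variants found in a single sample because of individual strain differences, patchy detection or trace contamination. Every such variant must land in an exclusive region, and denoising and blanks won't remove the real but rare ones. Randomly splitting your 64 patients could also give thousands of exclusive variants, with the larger group tending to have more.

To check, shuffle the group labels, keeping sizes of 29 and 35, and compare your counts with the shuffled ones. Then compare communities by PERMANOVA, and test the prevalence or abundance of taxa found in at least roughly 10% of patients, controlling the false discovery rate. Repeat this without Pseudomonas, whose dominance can push other taxa below detection.

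From the Venn diagram alone, you could not conclude that either group has specific bacteria, or even that their airway communities differ.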